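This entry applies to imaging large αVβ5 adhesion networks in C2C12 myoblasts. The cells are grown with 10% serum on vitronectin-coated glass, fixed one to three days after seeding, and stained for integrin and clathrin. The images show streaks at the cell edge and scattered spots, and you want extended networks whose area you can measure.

Seed the cells on a very thin layer of fibrillar collagen I, neutralized on ice and polymerized for 30 minutes at 37 °C, and fix after 48–72 hours. Although vitronectin binds αVβ5, it needs about ten days to give large networks, whereas collagen needs one to three. That difference has not been quantified, so compare both coatings at 24, 48 and 72 hours. Outline networks by integrin together with stonin1, and measure clathrin plaques separately. Most network area lacks clathrin, so a clathrin outline would miss the bulk of it.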